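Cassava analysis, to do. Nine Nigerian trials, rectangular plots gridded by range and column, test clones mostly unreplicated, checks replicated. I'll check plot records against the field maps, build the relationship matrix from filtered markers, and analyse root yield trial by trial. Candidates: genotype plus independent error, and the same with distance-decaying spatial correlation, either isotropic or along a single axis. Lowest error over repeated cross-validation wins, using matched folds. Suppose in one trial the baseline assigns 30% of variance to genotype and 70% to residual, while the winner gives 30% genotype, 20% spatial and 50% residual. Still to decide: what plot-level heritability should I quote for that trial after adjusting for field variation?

The spatial term takes variation shared by neighbouring plots out of the residual. Adjusted heritability therefore compares genetic variance with genetic plus remaining error variance, leaving the spatial component out of the denominator.

Could abrupt range or column effects escape a smooth model? Some could, but the single-axis candidates can absorb part of any striping. Unless related clones were planted together, the rest mostly stays in the 50% residual, which the calculation already counts as error.

Quote 30/(30 + 50) = 0.375, or about 0.38, as the spatially adjusted plot-level heritability, against 0.30 for the baseline. State the denominator. The gain comes from reduced error, since genetic variance is unchanged.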